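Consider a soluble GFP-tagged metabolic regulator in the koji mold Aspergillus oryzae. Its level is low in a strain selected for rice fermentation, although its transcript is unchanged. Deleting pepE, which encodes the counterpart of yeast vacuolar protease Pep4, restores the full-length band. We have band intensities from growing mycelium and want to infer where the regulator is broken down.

Let synthesis occur at rate s. Cytoplasmic protein C enters vacuoles with rate constant v, is degraded elsewhere with constant k, and is diluted by growth with constant g. At steady state, C = s / (v + k + g).

Intact vacuolar protein V is digested with constant d, giving V = vC / (d + g). A blot measures C + V.

Deleting the protease lowers d and raises V. But if it also changes nutrient signaling and removes a destabilizing phosphorylation, k falls and C rises, even when v is zero. That mechanism is hypothetical, yet band intensity cannot exclude it. Three tests follow.

1. Lowering d alone cannot raise C. Therefore, stain vacuoles and measure the two pools separately, with and without pepE.

2. Vacuolar digestion releases resistant GFP at rate dV. Therefore, seek luminal fluorescence and a 27 kDa band in protease-competent mycelium.

3. A change in k may reflect altered modification. Therefore, compare mobility across strains before and after phosphatase treatment.

Increased V with PepE-dependent GFP release supports vacuolar degradation. Increased C alone establishes dependence on PepE without locating the breakdown.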